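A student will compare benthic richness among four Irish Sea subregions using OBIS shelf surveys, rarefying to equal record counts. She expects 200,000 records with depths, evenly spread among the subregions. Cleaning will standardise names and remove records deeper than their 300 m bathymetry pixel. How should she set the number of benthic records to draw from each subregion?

Model answer. Unequal dataset size, the usual objection to richness comparisons, is addressed by rarefaction.

However, her sample size depends on a filter whose threshold coincides with the expected value of the wanted data. Small errors can then cause large, selective losses.

Bottom samples lie at pixel depth, give or take error, which probably explains why this filter can remove about half of depth-bearing records, mainly on the shelf. With survivors only about 5% benthic, she could have roughly 1,250 per subregion, and a quota based on the download would be unreachable.

Because outcomes vary among labs, she should measure retention on a random sample from each subregion before fixing the number. She should first exclude records reported below 500 m but located inside that contour, which may take just 0.3%. Separately, she should count as benthic those within reported depth accuracy of their pixel, and flag deeper ones. She should report both checks individually and set the draw no higher than the smallest subregion's final benthic count.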